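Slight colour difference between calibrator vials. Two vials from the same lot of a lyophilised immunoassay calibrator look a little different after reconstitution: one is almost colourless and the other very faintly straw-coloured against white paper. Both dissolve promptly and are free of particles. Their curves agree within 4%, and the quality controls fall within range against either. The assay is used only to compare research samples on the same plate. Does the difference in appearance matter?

No, the difference doesn't matter here, and you can use either vial. A faint straw tint is common in calibrators containing serum or albumin, and small differences in freeze-drying or storage can make it more noticeable in one vial than another.

Performance is the better guide. Both vials dissolve cleanly, 4% is within ordinary reconstitution and pipetting variation, and the controls pass against either curve. Because samples are compared on the same plate, any small calibrator bias is also shared by all of them.

No extra testing is needed. Use one vial for the whole curve on each plate, store the remainder as the manufacturer directs, and note the colour in the run record. You would only need to replace a vial if it became cloudy, darkened noticeably or began putting the controls out of range.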